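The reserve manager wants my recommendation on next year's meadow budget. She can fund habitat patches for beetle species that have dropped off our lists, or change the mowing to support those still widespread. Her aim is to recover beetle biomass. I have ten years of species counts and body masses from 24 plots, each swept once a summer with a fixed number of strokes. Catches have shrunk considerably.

My advice hinges on how much biomass went with lost species, and a single sweep sample misses species even when nothing changes. Raw losses could send the money the wrong way. Subtracting a pooled-year shuffle would also mislead me, since it retains the shrinking totals and cancels real decline.

I need a baseline from inside each catch. For N beetles, I will draw k from a Poisson distribution with mean N/2, redrawing unless both groups contain beetles. Then k random individuals become A and the others B. Partitioning A against B and back into lost, gained and persisting species gives my zero-year values.

I will reuse those halves between years, matching letters, and model each component against lag, zero included, with random effects for plot and both years. Across 1,000 subsets that use no plot-year twice, I will report medians and central 95% ranges per half-sample.

Losses that deepen while gains stall would make the patches worth considering. Decline mainly among persisting species would point towards mowing. Neither proves a remedy will work, and missing beetles may merely be scarce. I will also request duplicate sweeps, because halves could understate the noise.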